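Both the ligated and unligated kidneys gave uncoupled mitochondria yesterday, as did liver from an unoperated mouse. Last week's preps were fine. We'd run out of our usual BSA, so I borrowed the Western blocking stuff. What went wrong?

The borrowed BSA is the likeliest culprit. Blocking grade BSA usually isn't defatted, so it can bring in fatty acids that uncouple mitochondria instead of mopping them up. If it was a prepared blocking solution, it may also contain Tween, which damages membranes, or azide, which inhibits complex IV. Healthy liver failing too points to something shared, rather than the ligation.

1. Discard every buffer containing it and remake them with fatty acid free BSA, typically 0.1 to 0.5% for isolation and 0.1% for respiration. If you can't get any in time, leave it out, since healthy liver usually couples reasonably without it.

2. Before using another ligated animal, split one normal liver between the suspect and fresh buffers. A respiratory control ratio above about 4 with glutamate and malate in only the fresh buffer confirms a buffer problem.

3. If both halves fail, look for detergent on the homogenizer or tubes, then FCCP carryover in the chambers. Rinse glassware thoroughly with water, and wash chambers and stoppers with ethanol followed by water. Also check buffer pH, osmolarity and centrifuge temperature.

Exclude yesterday's respiration data, though any tissue you froze before it touched the buffer is fine. When reordering, look specifically for "fatty acid free" on the label, because "Fraction V" and "protease free" don't guarantee it.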